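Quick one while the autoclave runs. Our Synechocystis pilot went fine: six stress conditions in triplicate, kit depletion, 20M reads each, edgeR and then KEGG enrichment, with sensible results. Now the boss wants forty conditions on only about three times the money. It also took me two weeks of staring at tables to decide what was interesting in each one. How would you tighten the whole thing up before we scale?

I'd cut library costs and depth, keep the triplicates, and analyse everything together. You're going from 18 samples to at least 120, so each must cost about 40% as much once controls are included.

Drop to about 5M reads, which is enough for most Synechocystis genes if depletion is good. Preparation will then dominate the bill, so use early barcoding, such as RNAtag-Seq, and deplete the pools. If you must keep your current libraries, try homemade RNase H depletion. Subsample the pilot reads and remake a few libraries from leftover RNA before committing. If quotes are still too high, use duplicates.

Split replicates across batches, include an untreated control in each, and standardise light, CO2, density and harvest time. Aim for similar growth inhibition across stresses.

The two weeks probably went on rediscovering the general stress response. Habitually variable genes tend to top fold change lists, burying small but unusual shifts in steadier pathways. Fit one edgeR model with a batch term, build a gene by condition matrix of fold changes, and score each gene against its own median and spread across conditions, with a floor on the spread. Run enrichment on those scores and on the plain fold changes for comparison, adding regulons because KEGG misses many genes. Then script a one-page report per condition showing quality checks, the most similar conditions and the twenty most distinctive genes. Build it on the pilot now and see whether it recovers what you picked by hand. Six conditions give only a crude spread, so recalculate it with all forty, plus any diverse public Synechocystis data.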